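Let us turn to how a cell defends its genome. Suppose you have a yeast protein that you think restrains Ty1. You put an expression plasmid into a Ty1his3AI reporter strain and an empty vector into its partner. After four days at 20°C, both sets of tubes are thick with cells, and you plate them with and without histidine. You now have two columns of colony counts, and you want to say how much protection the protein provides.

The proportion of His+ cells in a culture can go down as well as up. Each insertion is heritable, yet the population keeps no faithful tally. By early stationary phase, the apparent rate may be only about a sixth of its mid-exponential value. Your two columns could therefore reflect growth history as well as protection.

Could you revive the tubes overnight at 30°C? That makes matters worse, since more doublings mean more loss. A fitness cost of Ty1 activity is the likely reason, although this is unproven.

Instead, start again from cells grown at 30°C. Seed independent cultures at 5,000 per milliliter, move them to 20°C, and let each strain double about eleven times, however long that takes. Check against a growth curve that they are still exponential, and plate on the spot. Divide the His+ titer by the viable titer, then compare protein with vector. Because the bias can vary with background, try a second harvest density before you put a number on the protection.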